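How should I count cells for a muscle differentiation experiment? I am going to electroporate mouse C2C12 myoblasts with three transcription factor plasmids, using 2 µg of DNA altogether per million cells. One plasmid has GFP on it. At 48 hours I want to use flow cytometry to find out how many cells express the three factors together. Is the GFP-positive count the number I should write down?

Run a pilot with a different fluorescent reporter on each plasmid before trusting that count. Use your own pulse settings and 48-hour harvest. Unmix with single-plasmid samples, set each gate on a sample missing just that plasmid, and divide the triple-positive count by the GFP-positive count.

Plasmids mixed together often fail to show up together. In A549 cells a day after routine lipofection, only about half of expressing cells show all of three, and electroporation gives a smaller share still. I tend to think some of the others have a signal beneath the detection limit, though that is a hunch.

Include a second dose, 2 µg of each plasmid per million cells. Extra DNA does nothing for the share in A549 lipofection, but with electroporation this increase gives roughly five to twenty times as many complete cells. Even then they are only about a fifth or a sixth of expressing cells. Myoblasts could behave differently, so use your own numbers.

If GFP predicts the other two well enough for your purpose, count GFP. Otherwise, keep all three colors and write down the triple-positive count.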